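It is easy to read unchanged fluorescence in a worm's scavenger cells as proof that stimulated neurons release no tagged peptide. Yet those neurons can be steadily dimming. The scavengers probably conceal the release by collecting peptide from other neurons too, and by digesting their cargo.

Averages also mislead when people use a clock to time an action. Now and then they report its later outcome by mistake, and these few large errors pass for a small shift on every trial. Neither total shows what its contributors are doing.

**Exercise**

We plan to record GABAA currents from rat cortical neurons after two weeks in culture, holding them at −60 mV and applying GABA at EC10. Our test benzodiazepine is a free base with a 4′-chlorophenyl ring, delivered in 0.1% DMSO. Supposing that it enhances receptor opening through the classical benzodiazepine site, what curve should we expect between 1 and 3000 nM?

**Solution**

A whole-cell current merges all sites on all responding receptors, so one site's effect can vanish in it. Classical-site potentiation resembles the stimulated release or the rare mistaken reports. Insensitive receptors dilute it, like the other neurons or ordinary trials, while any inhibition subtracts, like digestion. The curve could rise, but it could also stay level or fall.

At recombinant α1β2γ2 receptors, some 4′-chloro compounds give flat curves, probably because inhibition elsewhere offsets potentiation. In neurons this is only a suspicion, and inspecting single trials won't separate simultaneous actions. Record the entire range with and without 3 µM flumazenil in at least four independent cultures, correcting for rundown. Before calling the compound inactive, look for a concentration-dependent drop below the response to GABA plus flumazenil, which hidden inhibition should produce.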